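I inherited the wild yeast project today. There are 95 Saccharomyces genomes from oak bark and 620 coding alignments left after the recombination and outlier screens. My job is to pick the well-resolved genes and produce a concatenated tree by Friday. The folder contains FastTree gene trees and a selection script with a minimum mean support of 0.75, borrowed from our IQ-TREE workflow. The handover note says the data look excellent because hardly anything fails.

Before trusting that note, I need to ask what 0.75 was meant for. It was set for SH-aLRT, and FastTree's SH-like numbers are typically far more generous. Hardly anything failing could simply mean the filter is barely operating.

The cleanest course is to rescore with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, giving each gene one core. I'll budget roughly five times as long. For each tree I'll total the internal supports, divide by the number of internal branches with zeros included, and divide again by 100. Losing half the genes shouldn't alarm me, though that expectation comes from bacteria. Plotting both sets of scores will show what happens in yeast.

Could I salvage the existing trees? I'd have to tune a higher cutoff against IQ-TREE on about 50 representative genes, then verify it on others. That's unproven, and I have enough cores to skip it.

I'll finish with model selection and several IQ-TREE searches on both the selected and full matrices, since filtering isn't guaranteed to improve accuracy. Their agreement will mean little unless I've actually removed a fair share.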